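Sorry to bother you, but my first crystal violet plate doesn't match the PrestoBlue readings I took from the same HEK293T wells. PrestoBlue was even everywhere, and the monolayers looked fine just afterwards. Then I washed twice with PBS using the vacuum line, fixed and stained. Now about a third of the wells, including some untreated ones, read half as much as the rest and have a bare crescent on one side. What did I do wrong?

You almost certainly washed some cells off, which is very easy to do with HEK293T because they attach so loosely. The monolayers were intact beforehand and untreated wells were affected too, so your PrestoBlue readings should stand. I wouldn't use this plate's crystal violet numbers.

The position of the crescents helps identify the step responsible:

- If they are where the vacuum tip went, suction pulled the cells off. This is my best bet. Use a multichannel on the tilted plate instead, drawing slowly and leaving a little liquid behind.
- If they are where the PBS landed, the stream lifted them. Dispense slowly down the wall, and use warm PBS with calcium and magnesium, which helps cells hold on.
- If they are on the side that was uppermost when you tilted the plate, that edge may have dried. Empty and refill just a few columns at a time.

Next time, fix before you wash. After reading PrestoBlue, gently add an equal volume of 8% formaldehyde straight to the medium in a fume hood, giving 4% final, and leave it for 15 to 20 minutes. Pipette it into formaldehyde waste, rinse gently with PBS, and stain with 0.1% crystal violet for 20 minutes. Rinse with water until it runs clear and air dry. Dissolve the dye in 10% acetic acid (100 µL per well for a 96-well plate) and read at 570 to 590 nm, subtracting stained cell-free blanks.

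Try this on a spare untreated plate first, with half done the old way, to confirm the fix without risking an experiment. If cells still lift, coat the wells with 50 to 100 µg/mL poly-D-lysine for an hour and rinse well before seeding. Aim to finish at about 80% confluence too, since crowded 293T cells peel off in sheets.

Take a phone photo of each plate before dissolving the dye, so you can check any odd reading for a bare patch later.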